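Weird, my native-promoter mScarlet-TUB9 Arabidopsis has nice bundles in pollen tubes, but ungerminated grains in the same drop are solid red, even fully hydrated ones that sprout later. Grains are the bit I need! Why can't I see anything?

Most likely it's the reporter. Tagged tubulins often stay diffuse in Arabidopsis grains, even under native promoters, perhaps because they incorporate poorly or free protein drowns out fine microtubules. This varies between labs, and thick grains also scatter light, so check yours before recloning.

First lower the laser or gain, since solid red may simply be saturation. Then pick grains touching the coverslip and take single confocal slices beneath the wall and around the nuclei, using your highest-NA objective and a pinhole of 0.7 to 1 Airy unit. Check wild-type pollen at identical settings for autofluorescence, and try a dimmer line if you have one.

If they're still smooth, stain fixed, wall-digested grains with anti-tubulin, with tubes as your positive control. If staining reveals filaments, switch to LAT52::mCherry-MBD (the MAP4 microtubule-binding domain), a better bet in grains than another isoform or EB1. MBD can bundle microtubules, so choose a moderate expresser that matches your staining and has normal germination, tube growth and fertility.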